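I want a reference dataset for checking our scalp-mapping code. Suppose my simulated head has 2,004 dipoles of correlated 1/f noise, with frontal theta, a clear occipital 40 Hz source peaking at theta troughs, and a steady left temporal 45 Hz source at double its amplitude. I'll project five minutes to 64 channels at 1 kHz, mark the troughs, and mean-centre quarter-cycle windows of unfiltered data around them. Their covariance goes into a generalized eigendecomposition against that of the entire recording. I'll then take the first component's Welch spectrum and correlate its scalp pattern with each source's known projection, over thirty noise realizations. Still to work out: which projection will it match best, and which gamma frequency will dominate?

The first component will match the occipital projection best, and its dominant gamma peak will be at 40 Hz, with smaller sidebands one theta frequency to either side.

The decomposition ranks spatial filters by the ratio of trough-window variance to whole-recording variance. The occipital source is strongest at troughs, so its ratio exceeds one, reaching roughly 2.4 before noise if the modulation is sinusoidal and full depth.

Could the 45 Hz source take over, given that it has about four times the power and the data are unfiltered? It would need to be stronger at troughs than elsewhere, and it is steady. With theta near 6 Hz, each window holds almost two of its cycles, and five minutes supplies about 1,800 windows, so it contributes almost equally to both covariances. Its ratio stays near one whatever its amplitude. Letting it through would only lower the first component's ratio, and 64 channels are ample for suppressing a temporal source while keeping an occipital one.

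Frontal theta ranks low because it changes little around its trough, so mean-centring removes most of its contribution. The 1/f background has no preference for troughs either.

For the reference maps, compute the scalp pattern by multiplying the filter weights by the covariance matrix, and use absolute correlations because the eigenvector's sign is arbitrary. The occipital correlation should be high and clearly the largest across the thirty realizations.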